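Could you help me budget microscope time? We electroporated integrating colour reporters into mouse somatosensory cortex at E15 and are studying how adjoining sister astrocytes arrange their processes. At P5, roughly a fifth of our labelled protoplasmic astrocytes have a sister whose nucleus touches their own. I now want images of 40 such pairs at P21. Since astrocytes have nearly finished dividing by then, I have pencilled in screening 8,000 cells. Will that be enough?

Budget for about 400 labelled astrocytes, on the expectation that roughly 20% will still be paired at P21. Forty pairs contain 80 cells, and 80 / 0.20 = 400. Allow extra for cells whose colours are too common to establish kinship.

Your larger estimate assumes that pairs disappear once division ends. However, sisters also move apart less as the cortex matures, and many seem to remain neighbours. Slower loss offsets slower production, even while each cell's territory keeps growing.

Begin with a pilot spread over several animals. Accept colour combinations rarer than 2%, and call two sisters a doublet when their nuclear centres are less than one mean nuclear diameter apart in 3D, around 6 µm. Divide cells in doublets by labelled astrocytes scored in each mouse, then substitute the average for 0.20 above. This check matters because the benchmark rests on few animals and shifts with the distance threshold.

Finally, avoid describing your P21 pairs as newborn. If their age matters to your interpretation of the processes, establish it with a timed EdU pulse.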